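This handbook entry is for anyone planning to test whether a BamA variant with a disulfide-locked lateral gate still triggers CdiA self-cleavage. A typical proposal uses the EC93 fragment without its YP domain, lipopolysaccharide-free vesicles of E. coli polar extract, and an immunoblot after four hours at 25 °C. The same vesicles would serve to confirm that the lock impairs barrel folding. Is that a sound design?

The design needs a separate lipid for the cleavage measurement.

1. Keep extract for the folding comparison, because it is validated for that activity.
2. Reconstitute locked and wild-type BamA in DMPC (14:0 phosphatidylcholine) for cleavage. Extract can leave cleavage undetectable even with wild type, so an uncut fragment there would say nothing about the gate.
3. Prepare empty DMPC liposomes in parallel, because about 10% of the fragment cleaves without BamA.
4. Incubate 1 µM fragment, diluted from urea, with about 2.5 µM BamA for four hours. Use a block set to 25 °C, because DMPC melts near 24 °C.
5. Include CdiA W1519A and a cleavage-site mutant to establish specificity. The first should drop to background and the second should remain uncut.
6. Look for over 70% cleavage with wild type before interpreting the variant. In DMPC, the reaction needs binding to BamA's extracellular surface but not normal lateral gating.

If the locked variant fails, check its recovery, folding, orientation and CdiA binding before attributing anything to the gate.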